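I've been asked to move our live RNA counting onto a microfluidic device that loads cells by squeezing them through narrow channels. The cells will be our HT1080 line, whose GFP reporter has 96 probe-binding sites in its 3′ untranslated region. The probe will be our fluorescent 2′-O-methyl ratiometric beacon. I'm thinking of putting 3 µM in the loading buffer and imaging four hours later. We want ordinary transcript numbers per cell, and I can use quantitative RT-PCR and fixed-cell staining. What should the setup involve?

Seeing good spots won't be enough. When this beacon is electroporated into this HT1080 line at 1.6–4.8 µM, reporter mRNA and protein are raised at 24 hours. If squeezing does the same, I could be counting RNA that my own probe added to the pool, and I can't assume that four hours is too soon for it. With electroporation, 0.4–0.8 µM works, but the same concentration in a different device needn't put the same amount inside a cell. I need to test detection and expression separately.

For detection, I'll titrate 0.05–4.8 µM, fix at 5 hours, and perform single-molecule fluorescence in situ hybridization (FISH) against the coding region. After matching spots in three dimensions, I'll calculate matched spots divided by all FISH spots, and matched spots divided by all beacon spots. Two-color FISH on the same transcript gives me a benchmark, about three-quarters agreement for this reporter. My working dose will be the lowest at which matching plateaus.

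The expression test matters most, because beacons and FISH would agree just as well on an enlarged pool of RNA. I'll squeeze cells in triplicate with no probe, the working dose and 4.8 µM, keeping the chip and pressure identical. The no-probe cells must go through the device too, or I would confuse the probe's effect with the handling. I'll measure reporter mRNA by quantitative RT-PCR at 4 and 24 hours. GFP flow cytometry can supplement that, but protein lags behind RNA.

If anything rises, I'll load a non-targeting probe at the same dose. A rise that persists points to a general probe effect, and one that disappears points to binding.

If expression is unchanged, or rises only at 4.8 µM, I'll keep the working dose. If the working dose raises it, I'll go lower and repeat both tests. If nothing passes both, I'll get our numbers by FISH in beacon-free cells.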